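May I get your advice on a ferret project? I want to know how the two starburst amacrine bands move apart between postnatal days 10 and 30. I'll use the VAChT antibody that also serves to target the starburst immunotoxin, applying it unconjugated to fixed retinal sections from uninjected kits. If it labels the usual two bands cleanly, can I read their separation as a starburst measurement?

Yes. The trouble with horizontal cells arises when the immunotoxin is given to living, developing ferret retina, where it depletes them along with starburst cells. Your antibody meets the tissue only after fixation, so there is neither toxin uptake nor starburst death. Cut vertical sections, image at matched eccentricity and take intensity profiles across the inner plexiform layer. Measure the distance between the two VAChT peaks, both in micrometers and as a fraction of that layer's thickness. Average within each kit, compare ages and report the result as developmental change in starburst band spacing.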